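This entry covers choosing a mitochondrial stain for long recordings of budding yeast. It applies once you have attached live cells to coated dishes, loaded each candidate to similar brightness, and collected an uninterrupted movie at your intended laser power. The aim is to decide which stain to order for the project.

1. Rethreshold each frame to outline the mitochondria, because they move and fade. Check that other membranes are excluded.
2. Plot background-subtracted mitochondrial and whole-cell means, each relative to frame one. Dye released by light damage can keep fluorescing in the endoplasmic reticulum, propping up or even raising the whole-cell value.
3. Choose by time to 20% mitochondrial loss, since only that signal is useful.
4. Record stray staining and swelling separately, as brightness does not establish health. Yeast may behave differently from mammalian cells, so confirm suspected relocation with a reticulum marker.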